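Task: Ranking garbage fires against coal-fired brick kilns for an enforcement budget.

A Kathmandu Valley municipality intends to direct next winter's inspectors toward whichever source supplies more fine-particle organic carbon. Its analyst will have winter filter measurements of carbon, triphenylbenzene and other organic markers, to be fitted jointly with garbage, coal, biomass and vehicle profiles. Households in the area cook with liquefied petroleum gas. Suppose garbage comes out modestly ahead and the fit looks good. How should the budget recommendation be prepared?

Add a gas profile to the base model, then calculate the ranking both with and without it. Natural gas is a usable, though unverified, substitute for liquefied petroleum gas. Keep samples, markers and all other settings identical.

The good fit cannot secure the ranking. In Kathmandu Valley winter source models, leaving out gas, itself only a percent or two of organic carbon, increases garbage by roughly half while the statistics stay almost unchanged. Coal also increases, so scaling down garbage alone will not repair the comparison.

For each run, list every source with its uncertainty and calculate garbage minus coal. Report both sets of contributions wherever the shift exceeds model uncertainty. It is still an open question which set lies nearer the truth. Also substitute alternative garbage and biomass profiles one at a time, since a more smoldering garbage profile produces a similarly large rise at urban and suburban valley sites.

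If one source leads beyond the uncertainty throughout, give it priority. Otherwise, tell the municipality that the ranking is unresolved and recommend inspecting both.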